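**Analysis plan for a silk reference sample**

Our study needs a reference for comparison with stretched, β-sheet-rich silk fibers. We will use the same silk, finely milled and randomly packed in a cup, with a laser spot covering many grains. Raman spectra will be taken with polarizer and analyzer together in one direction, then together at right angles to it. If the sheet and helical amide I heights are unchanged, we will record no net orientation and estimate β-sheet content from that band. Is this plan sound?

The usual approach reads equal amide I heights as an absence of orientation, and its flaw is that opposing contributions or particular tilts can give equal heights in an ordered sample. This matters in intact fibers such as recluse spider ribbons, where helical amide I can be unpolarized while other helix-associated bands are polarized.

Our reference is a randomly packed powder. Whatever order survives within each grain is averaged over many grain directions, so the usual reading is correct.

We will fit five Gaussian–Lorentzian components to amide I, including the helical one at 1658 cm⁻¹, holding positions, widths and shapes common to both spectra. Taking either direction as parallel, we will calculate P = (I∥ − I⊥)/(I∥ + I⊥) from the heights. Because the spectrum is orientation-averaged, the sheet components' share of the amide I area also gives a usable estimate of total β-sheet content.

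The plan is sound. We will proceed and report P near zero as no net orientation in the powder.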